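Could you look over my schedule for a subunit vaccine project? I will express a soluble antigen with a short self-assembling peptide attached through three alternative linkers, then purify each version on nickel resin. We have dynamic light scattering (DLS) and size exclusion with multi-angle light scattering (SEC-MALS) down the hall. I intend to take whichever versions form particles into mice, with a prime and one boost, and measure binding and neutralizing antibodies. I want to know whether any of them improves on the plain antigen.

Change your entry rule so that every pure, soluble, correctly folded version goes into mice. A fusion can appear mostly monomeric on both instruments and still raise much higher titers and stronger neutralization. That is established in mice for a β-annulus peptide on one viral receptor-binding domain, so your combination needs its own test.

Record the sizes, but inject the affinity-purified material without cutting it down to the monomer peak. A minor aggregate fraction might be what does the work.

Give each version to about six mice, and give plain antigen to another six. Match domain boundaries, tags, purification, endotoxin, dose and adjuvant. Compare titers and neutralization after each injection, which will reveal a gain without explaining it. Budget for the extra animals, bearing in mind that nobody has compared this way of selecting with the alternatives.

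If both groups fail, saturate or vary widely, adjust and repeat. Otherwise, drop a version when the data rule out a worthwhile gain. Confirm a clear winner with a fresh batch, and retest it whenever you change the purification.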